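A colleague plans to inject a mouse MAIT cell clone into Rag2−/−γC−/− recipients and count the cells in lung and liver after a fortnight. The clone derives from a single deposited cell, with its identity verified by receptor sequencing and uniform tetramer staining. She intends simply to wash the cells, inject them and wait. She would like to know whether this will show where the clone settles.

The plan is sound. Extra cleanup is needed when MAIT cells are bulk-sorted from mouse lung, because the few conventional T cells carried along expand in these hosts. There, a short, early course of anti-CD4 plus anti-CD8 clears them, and the graft still contains CD4+, CD8+ and double-negative MAIT cells. Her cells, however, all descend from one verified MAIT cell, and the recipients make no T cells. There is no conventional population to expand, so the antibodies would have nothing to clean up. She should inject and count as planned.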